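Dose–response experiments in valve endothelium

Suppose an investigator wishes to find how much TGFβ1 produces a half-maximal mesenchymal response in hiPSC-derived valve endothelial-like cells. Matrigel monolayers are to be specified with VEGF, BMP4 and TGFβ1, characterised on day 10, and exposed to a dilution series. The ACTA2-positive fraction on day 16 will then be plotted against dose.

The curve requires a baseline that stays endothelial. Three-factor cultures can appear endothelial on day 10 yet become mesenchymal spontaneously by day 16, flattening the response. Because laboratories obtain different results, compare PECAM1, NFATC1 and ACTA2 in uninduced wells on both days, and retain an established protocol whose markers hold.

For a new assay, generate progenitors in E6 with Wnt3a/BMP4 and then FGF2/BMP4. Specify them, and maintain controls, with 100 ng/mL VEGF alone. Expect largely stable cells, and fit the curve to batches whose uninduced wells remain endothelial on day 16.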